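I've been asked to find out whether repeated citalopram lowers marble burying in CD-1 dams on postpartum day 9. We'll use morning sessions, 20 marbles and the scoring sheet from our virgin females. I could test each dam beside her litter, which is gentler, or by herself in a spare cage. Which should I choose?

I'm assuming that what holds for virgins holds for mothers, and expectations formed on one group tend to hide how far another departs from it. Swabs and contact plates recover similar bacterial counts from steel, but swabs fall far short on copper, probably because injured cells die during handling.

Virgins are my steel. C57BL/6J dams with pups bury only about one marble, at home or elsewhere. If CD-1 dams do likewise, I'd miss a real decrease. That remains a suspicion in this strain.

I favour testing alone, with pups warm in another room and 30 minutes to settle. First I'll compare untreated dams both ways, which should show whether separation makes room for a drop. I'll also find the dose in dams, since repeated low doses can suppress separated C57BL/6J mothers' burying without shifting that of females that have never given birth.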